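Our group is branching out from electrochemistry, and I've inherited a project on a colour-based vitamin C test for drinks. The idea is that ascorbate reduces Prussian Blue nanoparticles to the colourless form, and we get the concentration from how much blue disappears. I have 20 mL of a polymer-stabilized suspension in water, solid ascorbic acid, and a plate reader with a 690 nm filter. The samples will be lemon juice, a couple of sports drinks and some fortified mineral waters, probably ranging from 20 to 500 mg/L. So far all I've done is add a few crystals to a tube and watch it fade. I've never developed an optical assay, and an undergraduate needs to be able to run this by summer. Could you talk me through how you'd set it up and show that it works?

I'd set it up as a fixed-time plate assay in acidic buffer, with fresh standards on every plate. Start with 0.2 M acetate at about pH 4, which keeps Prussian Blue stable, slows ascorbate oxidation and evens out the drinks' acidity. Dilute the particles in it so that 150 µL plus 50 µL of water reads about 1.0 at 690 nm. Work out from that how many plates your 20 mL allows.

Make a 1 g/L ascorbic acid stock daily, keep it cold and dark, and prepare standards from 0 to 100 mg/L. Add 50 µL to 150 µL of particles in triplicate and read every minute for 30 minutes. Choose a time when the signal is steady, watching for the blue returning as air reoxidizes it. Plot absorbance lost relative to the zero standard against concentration, then adjust the standards to cover the linear part. Run drinks at two dilutions within that range, starting with twofold and tenfold.

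Degas fizzy drinks, centrifuge the juice, and check that lemon juice doesn't overwhelm the buffer. Give each drink a blank without particles, since cloudiness and blue dyes can contribute at 690 nm. Test citrate and sugar alone at drink levels too. The best specificity check is to pretreat a sample with ascorbate oxidase at about pH 6, as any remaining fading comes from something else, such as polyphenols.

To show that it works, spike each drink at two levels and aim for 90 to 110% recovery, with variation below 10% across three days. Estimate the quantification limit as ten times the blank's standard deviation divided by the slope. Then compare with an independent method, such as DCPIP titration, HPLC or your group's voltammetry. If a drink changes the calibration slope, use standard addition.

Finally, have the undergraduate run blind samples from a one-page protocol. Give them a multichannel pipette, because uneven timing is an easy way to spoil this assay.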